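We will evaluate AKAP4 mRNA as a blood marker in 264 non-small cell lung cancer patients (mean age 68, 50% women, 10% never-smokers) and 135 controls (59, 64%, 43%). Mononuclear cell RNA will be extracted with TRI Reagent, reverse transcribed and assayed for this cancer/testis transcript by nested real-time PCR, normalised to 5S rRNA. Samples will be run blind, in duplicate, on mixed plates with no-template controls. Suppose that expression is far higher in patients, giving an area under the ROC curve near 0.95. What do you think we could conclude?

Our patients are older, more often male and more often smokers, so let's ask how much separation we would get if AKAP4 merely tracked those differences. A perfect marker of ever having smoked would be positive in 90% of patients and 57% of controls, giving an area under the curve of about 0.67. A perfect marker of sex would give 0.57. For age, if we assume a standard deviation of roughly ten years, the nine-year gap gives about 0.74.

Even combining all three, we reach only around 0.8, and that requires AKAP4 to report demographics almost without noise. An area of 0.95 corresponds to groups roughly 2.3 standard deviations apart, about twice what those variables could supply. The imbalance might add a little to the result, but it cannot plausibly explain it. We can estimate its contribution by adjusting for age and sex and comparing within smoking categories.

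Could nested PCR manufacture the difference? It is sensitive to carryover and to sampling noise at low copy number. With blinded samples on mixed plates, however, those errors should fall on both groups and tend to weaken separation, while the no-template controls would expose widespread contamination. Nothing described gives them a way to favour patients.

We could conclude that AKAP4 mRNA in the mononuclear fraction strongly distinguishes these lung cancer patients from these controls, well beyond what age, sex and smoking could account for. With 399 participants, the sampling uncertainty on the area is roughly 0.02 either way. That makes it a promising blood marker, and the next step is to test a fixed cutoff in the intended population, such as older smokers or people with indeterminate nodules.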